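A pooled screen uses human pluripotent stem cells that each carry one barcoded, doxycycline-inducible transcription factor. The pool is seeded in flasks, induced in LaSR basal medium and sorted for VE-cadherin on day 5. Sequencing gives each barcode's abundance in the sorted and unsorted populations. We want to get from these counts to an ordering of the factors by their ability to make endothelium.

A barcode's enrichment equals its carriers' positive fraction divided by the pool's. That fraction depends jointly on factor, handling and medium. Replating can multiply SOX17 conversion roughly tenfold, and plain DMEM/F12 can triple ETV2 conversion relative to LaSR. Because these multipliers need not match across factors, dividing by the pool cannot remove them.

Therefore, induce parallel pools in LaSR basal, mTeSR and plain DMEM/F12, each either undisturbed or replated on day 2 at about 18,000 cells/cm². Multiply enrichment by each pool's positive fraction, then compare factors at their best conditions. Replating evidence is mostly from one SOX17 line, so confirm hits individually.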